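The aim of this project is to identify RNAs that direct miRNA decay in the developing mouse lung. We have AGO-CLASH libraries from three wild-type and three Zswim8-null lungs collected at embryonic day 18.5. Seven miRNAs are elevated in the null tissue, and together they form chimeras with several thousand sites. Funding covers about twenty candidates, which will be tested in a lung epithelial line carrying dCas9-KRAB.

Simply taking the twenty largest peaks would confuse frequent capture with the ability to destroy a miRNA. Well-expressed, readily ligated targets can outnumber a trigger, so sparsely covered sites will remain in the analysis.

Duplexes will be modeled after a 10-nucleotide upstream extension of each UTR or noncoding RNA peak. We will exclude any with an imperfect seed match, a subsequent mismatch run longer than seven, or no stretch of six pairs in the miRNA's terminal 13 nucleotides. We will also exclude sites where either paired segment lacks a positive vertebrate phyloP score.

The remainder will be ordered by the free energy of pairing to the miRNA's 3′ region only, starting with the most negative, because this pairing usually drives decay. The ordering may not hold in lung, given mixed findings across labs, so the analyst should confirm that it recovers known triggers.

After checking expression and ZSWIM8 dependence in our line, we will silence roughly three candidates per miRNA. Where two guides increase the miRNA and spare its passenger, we will delete the site in both ZSWIM8 backgrounds.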